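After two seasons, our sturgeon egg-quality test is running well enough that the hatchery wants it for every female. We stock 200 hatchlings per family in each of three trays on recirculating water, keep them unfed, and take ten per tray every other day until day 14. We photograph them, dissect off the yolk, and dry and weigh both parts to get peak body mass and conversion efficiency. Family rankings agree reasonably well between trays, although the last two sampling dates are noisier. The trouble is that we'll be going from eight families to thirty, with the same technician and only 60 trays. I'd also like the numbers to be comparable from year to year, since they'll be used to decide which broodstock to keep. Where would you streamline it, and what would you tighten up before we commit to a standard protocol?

I'd use two trays per family, cut to four sampling dates and weigh pools. That gives 240 samples against about 170 now, but only 480 weighings. First rerun your two seasons' data with two trays and the reduced dates, and check that the same females land at the bottom.

1. Sample at hatching and on three dates bracketing your usual peak. Drop the last two dates unless the peak falls there, since their noise probably reflects tiny yolk remnants, starvation and selective deaths. If near-peak mass on one date ranks families equally well, use just that and hatching, which also halves the dissecting.
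2. Photograph each ten together, and weigh one body pool and one yolk pool per tray. Dry at 60 °C to constant mass and cool in a desiccator.
3. Fix samples in buffered formalin for a set time so dissection can wait. Fixation shifts mass, so run one comparison with your current method to link the old data.
4. Schedule by degree-days from 50% hatch, hold temperature within 0.5 °C and confirm stage. Put each family's trays in different rack positions, standardize flow and record deaths daily.
5. Calculate efficiency as tissue gained over yolk used, ending before the yolk runs out. Estimate peak mass from a curve or the mean of the dates near the peak, because the highest single value is biased upward. Larvae old enough to feed may pick up debris from recirculating water, inflating both figures. It may be negligible, but open a few late guts per tray before settling the dates, and end earlier if they hold foreign material, as distinct from the normal dark melanin plug.

Between years, keep the temperature, dissection rule and balance checks identical, and repeat several females whenever they spawn again. Without those links, you can't separate a poor year from a poor group of females, so report both absolute values and deviations from the year's mean. Use the same pooled milt or reference males where possible, cryopreserved if practical, so sire effects aren't charged to the female.

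Before anyone culls, check that the scores predict survival and growth in fed siblings, and add more than egg size alone, which often drives peak mass. Report broad grades alongside fertilization and hatch rates, and retest borderline females.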